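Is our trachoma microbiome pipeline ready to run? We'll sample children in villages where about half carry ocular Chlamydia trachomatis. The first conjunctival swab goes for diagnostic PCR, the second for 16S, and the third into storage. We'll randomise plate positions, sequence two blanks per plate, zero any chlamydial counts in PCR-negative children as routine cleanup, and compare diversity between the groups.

Best answer: Look again at the step where a result from one specimen erases evidence from another. That assumes that the better assay always had the organism in its tube. Swabs vary in what they collect, and where infection is widespread, occasional misses add up to an appreciable fraction of the negatives.

If your PCR catches 90–95% of infections and almost never gives false positives, roughly 5–9% of your negative children are infected. Zeroing their counts would hide that, and could make the groups look more alike than they are.

In high-prevalence genital cohorts, chlamydial reads in test-negative women can mostly be true infections, probably missed through sampling or low burden. That rests on little evidence, and for eyes I would treat it as a suspicion to test.

Replace the zeroing step before you run. Flag PCR-negative children with reads, extract their third swabs separately, and run replicate C. trachomatis qPCR. Add blanks and children negative by both methods. If the reads reflect infection, flagged children should be positive far more often than those controls. Check too that the reads don't simply follow high-burden neighbouring wells. Then relabel confirmed children as infected, and report diversity under both sets of labels.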